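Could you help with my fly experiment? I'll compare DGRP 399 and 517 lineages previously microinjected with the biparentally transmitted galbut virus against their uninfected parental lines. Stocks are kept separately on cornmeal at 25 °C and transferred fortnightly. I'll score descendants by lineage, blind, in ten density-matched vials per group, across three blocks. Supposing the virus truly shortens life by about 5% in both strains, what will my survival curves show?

Since flies are scored by lineage, I first wonder whether the labels will still be true. Galbut virus passes very efficiently through both eggs and sperm, so an established infection should persist, and a rare uninfected fly will usually have infected offspring anyway. A 5% shorter life exerts almost no selection when stocks turn over fortnightly. Controls are housed separately and the virus spreads poorly by contact, so acquiring it would essentially take a stray fly. To halve the effect, about half an infected lineage would have to be virus-free, which is unlikely. RT-qPCR on a few flies per stock would be cheap confirmation.

Separate stocks can also drift in genes or microbes, but these are inbred lines on the same food, so I have no particular reason to expect that to cancel the effect in both strains.

Then I consider size. If controls live roughly 50 days, 5% is about 2.5 days, against an individual spread of perhaps 10 days. With, say, 100 to 200 flies per group, the standard error of the difference would be roughly 1 to 1.5 days, and somewhat more with vial variation.

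I therefore expect similarly shaped, largely overlapping curves, with the infected lineage shifted about two to three days earlier in each strain, most visibly during the steep decline. The strains may differ from each other by more than that. Individual blocks may cross and a single strain may miss significance, so I'd estimate the effect across blocks, accounting for strain and vial.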